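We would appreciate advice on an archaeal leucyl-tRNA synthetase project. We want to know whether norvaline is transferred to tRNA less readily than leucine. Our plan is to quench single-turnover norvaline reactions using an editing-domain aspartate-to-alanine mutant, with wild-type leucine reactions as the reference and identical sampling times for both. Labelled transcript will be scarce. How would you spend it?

Spend some on leucine transfer by the mutant, because your present comparison cannot separate a poorer substrate from a slower protein. In several of the related isoleucyl-tRNA synthetases, the corresponding substitution reduces steady-state cognate charging three- to fourfold, and in a eukaryote-like bacterial example it slows transfer too. Whether your LeuRS responds that way needs testing.

1. Preform leucyl adenylate on each protein at your normal assay temperature. Mix with limiting transcript from one preparation, quench, and fit single exponentials. Steady-state charging won't isolate this step.
2. Repeat with twice the mutant concentration, going further if the rate rises.
3. Keep your sampling times if the proteins agree. If the saturated mutant is slower, try times lengthened by k(wild type)/k(mutant) and confirm a plateau.
4. Follow norvaline to completion in the mutant under matching conditions.
5. Calculate k(Leu)/k(norvaline) from the mutant alone, treating it as indirect evidence about wild type.

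Reserve transcript for the mutant's leucine curves before allocating any to extra norvaline conditions.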